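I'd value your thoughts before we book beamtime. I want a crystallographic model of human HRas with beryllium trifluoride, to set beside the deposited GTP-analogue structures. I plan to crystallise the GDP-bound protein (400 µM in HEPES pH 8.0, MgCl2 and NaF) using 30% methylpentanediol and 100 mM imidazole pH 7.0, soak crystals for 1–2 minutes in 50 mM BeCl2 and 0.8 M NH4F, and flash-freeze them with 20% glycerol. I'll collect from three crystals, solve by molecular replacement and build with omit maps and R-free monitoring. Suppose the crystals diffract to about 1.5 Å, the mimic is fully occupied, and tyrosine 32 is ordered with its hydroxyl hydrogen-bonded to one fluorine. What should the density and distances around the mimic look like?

Because you are soaking a lattice grown with GDP, packing could restrain the switch loops, and cooling could favour one of several Tyr32 conformations. That matters if you want to claim that this arrangement dominates in solution. To alter the mimic's own geometry, however, the lattice would have to disrupt the binding site substantially, and full occupancy with an ordered Tyr32 contact argues against that. Your comparators are also crystal structures, so checking lattice contacts near the switches is sufficient here.

Magnesium and fluoride also raise the possibility of MgF3− in the site. That is a planar transition-state mimic which Ras normally needs a GAP to stabilise, so it is an unlikely competitor with 50 mM beryllium. Its longer bonds, around 1.9 Å, would be evident at your resolution.

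Expect a tetrahedral, ground-state mimic of the γ-phosphate. The omit map should show three fluorine lobes beyond the β-phosphate, with little or no central peak, because beryllium scatters very weakly compared with the phosphorus in GTP analogues. Approximate distances are 1.5–1.6 Å for Be–F, 1.6–1.8 Å from beryllium to the bridging β-phosphate oxygen, and 2.5 Å between fluorines, with angles near 109°. The beryllium position will depend partly on your restraints, so avoid interpreting tiny bond-length differences.

One fluorine should coordinate the octahedral magnesium at about 1.9–2.1 Å, with the Thr35 amide nearby if switch I has fully closed. A second should lie about 2.7–3.0 Å from the Lys16 amine and the Gly60 amide. The Tyr32 hydroxyl should be about 2.6–2.8 Å from its fluorine, most likely the third. If the nucleophilic water is ordered, it should appear as a separate peak roughly 3.3–3.8 Å from beryllium, opposite the bridging oxygen. I would book the beamtime.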